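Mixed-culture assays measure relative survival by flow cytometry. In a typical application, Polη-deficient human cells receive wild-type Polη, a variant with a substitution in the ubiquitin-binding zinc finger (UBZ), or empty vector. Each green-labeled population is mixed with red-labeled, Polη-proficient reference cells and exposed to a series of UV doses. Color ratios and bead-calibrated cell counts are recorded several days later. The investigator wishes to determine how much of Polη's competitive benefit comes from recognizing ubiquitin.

The telling feature of this design is that a single substitution supplies all the evidence about the domain. Polη UBZ point mutants can associate weakly with chromatin and protect cells much less than a nuclear-targeted truncation that lacks the UBZ altogether. Precise counting may thus yield a precise overestimate. The following procedure guards against it.

1. Add an independent loss of function, consisting of residues 1–511 fused to a C-terminal nuclear localization signal. This addition has the greatest bearing on the conclusion.

2. Include full-length Polη with an inactive PIP2, the PCNA-binding motif removed along with the tail.

3. Prepare a full-length PIP1/PIP2/PIP3 mutant and a truncated PIP1/PIP3 mutant by alanine replacement of the conserved hydrophobic residues. The motifs are redundant and can obscure the UBZ's role. A disadvantage for the truncated member of this pair supports such a role.

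4. Fractionate unmixed cultures of every line, with and without irradiation, using mild detergent followed by micrococcal nuclease. Immunoblot the whole-cell, soluble, chromatin and insoluble fractions. Neither total fluorescence nor focus formation substitutes for this measurement.

5. Compete stable pools of comparable Polη abundance. Normalize green cell counts to unirradiated mixtures and interpolate the dose, D, giving 37% survival. The fraction of rescue lost is [D(wild type) − D(construct)]/[D(wild type) − D(vector)].

When the point mutant shows chromatin depletion and poorer rescue than the truncation, the excess should not be credited to ubiquitin recognition, which neither retains. The difference in lost rescue between the truncation and the PIP2 control is then the better estimate, and a partial contribution is expected. Concordant survival with normal chromatin association permits firmer attribution.

The deletion is itself imperfect, as it removes regulatory sites and those binding RAD18 and REV1. The discrepancy is also unexplained and is known from short-term viability assays in caffeine-treated, transformed fibroblasts, so its magnitude in competition must be measured directly.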